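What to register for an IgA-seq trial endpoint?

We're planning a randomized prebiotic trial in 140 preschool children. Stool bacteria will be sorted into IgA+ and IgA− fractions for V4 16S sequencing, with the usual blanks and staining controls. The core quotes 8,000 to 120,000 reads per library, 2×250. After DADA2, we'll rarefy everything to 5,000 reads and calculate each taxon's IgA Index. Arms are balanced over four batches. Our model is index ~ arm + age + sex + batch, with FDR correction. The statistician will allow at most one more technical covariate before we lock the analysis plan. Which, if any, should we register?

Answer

With randomization and balanced batches, an extra covariate mainly buys precision, so it should track something that moves the index within a batch. Because the index contrasts two libraries from the same child, I would look for something that affects those libraries unequally.

Run and reagent effects are largely covered by your batch term. Contamination matters in sorted fractions with few cells, but it is taxon-specific and better addressed through your blanks. The percentage of IgA-coated bacteria is tempting, yet a prebiotic could change it biologically, so adjusting for it might remove part of the effect you want.

Read depth looks settled by rarefaction, but the order of operations matters. DADA2 infers variants from the full library and, by default, treats samples separately. A rare variant needs repeated reads to be recognized, and otherwise gets dropped or absorbed into a commoner neighbor. At one part in 5,000, it has about 24 reads in a library of 120,000 but only one or two in a library of 8,000. After rarefaction, it will often survive in the first, while in the second it may already have been erased. Equal totals therefore do not guarantee equal detection.

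That matters for an index built from logarithms, where a zero in one fraction gets replaced by a pseudocount and can shift the score substantially. A child whose IgA+ library was much deeper will tend to show rare taxa as more coated, and the reverse imbalance makes them look less coated. Your fifteenfold range leaves room for this within every batch. Total or average depth would miss its direction.

I would register the log ratio of IgA+ to IgA− reads entering DADA2 for each child. I am reasonably confident it is the best use of the slot, though abundant taxa will probably barely move. Since read yield could partly reflect a treatment effect on sorted biomass, also prespecify your original model as a sensitivity analysis.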